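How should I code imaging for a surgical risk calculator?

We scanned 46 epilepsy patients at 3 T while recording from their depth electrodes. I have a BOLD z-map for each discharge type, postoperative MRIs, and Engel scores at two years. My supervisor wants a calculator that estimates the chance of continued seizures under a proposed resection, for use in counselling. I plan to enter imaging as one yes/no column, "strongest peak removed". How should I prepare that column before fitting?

Best answer: Give it more than two levels. Your "no" would mix maps in which nothing significant was removed, which point to failure, with maps in which a weaker cluster was removed, where patients often do well. Pooling can turn a dependable warning into one that is wrong roughly four times in ten, so your calculator could discourage useful surgery.

The electrodes may be responsible. At 3 T, contacts attenuate signal within about 1.75 cm, which can split the important activation or push it down the ranking.

1. Threshold positive responses at z > 3.1 and cluster P < 0.01.
2. Call the peaks of the two strongest clusters z1 and z2. Keep maps reaching medium confidence, 0.0813·z1 + 0.6135·(z1 − z2) > 1, and expect to lose about half. High confidence requires 0.025·z1 + 0.080·(z1 − z2) > 0.302. Don't substitute clusters picked by eye.
3. Coregister the cavity. A map is fully concordant if the strongest peak is inside, and partially concordant if it is outside but within 2 cm and its cluster overlaps. It is partially discordant if that cluster is entirely spared but another significant one is resected, and fully discordant if none is resected.
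4. Compare only the two full categories, using Fisher's exact test on Engel I–II versus III–IV. Tabulate the partial categories separately, expecting roughly 40% of retained maps there. Pool them only as a sensitivity analysis.
5. Vary the threshold, see whether resected secondary clusters adjoin contacts, and inspect all of each patient's confident maps for a second focus.

The calculator should warn of poor outcome for full discordance and return "indeterminate" for either partial category. Partial discordance is not established as favourable, and even full concordance means only about even odds of success.

The evidence is thin and results differ between labs, so check both codings against your own outcomes before counselling anyone.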